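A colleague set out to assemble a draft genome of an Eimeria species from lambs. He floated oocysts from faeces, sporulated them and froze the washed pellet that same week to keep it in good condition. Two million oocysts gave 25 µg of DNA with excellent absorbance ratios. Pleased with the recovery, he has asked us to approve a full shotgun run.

I would hold the order. Those oocysts should contain only around 1 µg, so most of this DNA is probably bacterial or ovine, and freezing would have preserved it. Collect again and agitate the cleaned oocysts in 2% potassium dichromate at about 21°C for roughly five weeks before washing and extracting. Nuclear coverage can improve many times over, mostly well after sporulation, apparently through contaminant decay and with negligible organellar cost. This timing is unproven for sheep parasites, so follow nuclear copies per nanogram by weekly qPCR until they plateau.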